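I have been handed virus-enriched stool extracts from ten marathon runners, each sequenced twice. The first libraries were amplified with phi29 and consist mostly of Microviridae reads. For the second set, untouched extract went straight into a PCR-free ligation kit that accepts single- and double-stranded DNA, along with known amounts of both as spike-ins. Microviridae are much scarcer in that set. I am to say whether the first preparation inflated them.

The second libraries were never preamplified, and their chemistry accepts single strands. I would hesitate had they gone from tagged reverse transcription directly into PCR, since that route can yield as much Microviridae as phi29. No such step occurred here, so the ordinary comparison is right. I will map both sets to the same references and compare shares within each runner. Recovery varies between labs, so I will check that the spike-ins came back near their input ratio. If they did, I will report that the phi29 preparation inflated Microviridae.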